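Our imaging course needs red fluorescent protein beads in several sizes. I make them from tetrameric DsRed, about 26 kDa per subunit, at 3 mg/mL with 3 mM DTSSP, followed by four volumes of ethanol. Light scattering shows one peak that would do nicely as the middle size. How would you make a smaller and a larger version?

Use the timing and amount of DTSSP. Raising it to trap smaller beads can backfire, because crosslinker present during ethanol addition can promote growth. Adjusting ethanol may barely move the peak.

For the small beads, desolvate with no DTSSP. Spin them down for 15 minutes at 15,000 × g and sonicate into PBS. Then crosslink at 5 mM for an hour at 4 °C, give them 15 minutes in 30 mM Tris at pH 7.4, and wash. Check the yield, as cores that redissolve will need a minimal early dose.

For the large beads, keep ethanol at 4:1 and increase the DTSSP in the starting solution. Record each dose as molar excess per subunit, which is DTSSP (mM) × subunit mass (kDa) ÷ protein (mg/mL). Yours is 3 × 26 ÷ 3 = 26, so you could try 52 next.

There is no established conversion from dose to diameter, and DsRed may respond differently. Calibrate with replicate batches measured in one buffer, and rule out clumping by electron microscopy.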